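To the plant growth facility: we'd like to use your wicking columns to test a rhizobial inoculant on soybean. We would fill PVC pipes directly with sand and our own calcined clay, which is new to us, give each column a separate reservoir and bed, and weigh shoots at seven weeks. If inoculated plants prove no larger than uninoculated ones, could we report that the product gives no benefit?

Bacteria reaching the controls through shared water would be the usual objection, but your separate supplies remove that route.

The difficulty is that you're looking for a gain in a setup that may impose its own limit. Where something else restricts growth, relieving one shortage can achieve little.

Here the restriction could come from the pipe. Wick-watered soybean in this mix has been stunted and shallow-rooted in unlined PVC, and no cause is established. We don't know how that interacts with inoculation, but it could hide a real benefit and lead you to reject a useful product.

We ask that you line all pipes, including borders, with polyethylene, whether or not you dig up any roots. Leave the tubing open at the mesh. Please also send your clay ahead, so that we can grow soybean to maturity in it. A clay that wicks well can still cause leaf necrosis and early death, so we approve it only after a healthy crop.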